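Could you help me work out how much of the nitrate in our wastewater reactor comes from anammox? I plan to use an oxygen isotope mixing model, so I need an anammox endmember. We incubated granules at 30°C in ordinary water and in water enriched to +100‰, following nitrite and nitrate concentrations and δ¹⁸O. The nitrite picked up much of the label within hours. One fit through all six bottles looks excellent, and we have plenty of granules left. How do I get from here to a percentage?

A percentage based on that joint fit could carry a bias caused by your choice of label. Your nitrite appears to exchange oxygen rapidly with water. Enrichment magnifies any error in modelling that exchange, and the fitted isotope effects can absorb it while the curves still look excellent. Fitting both waters together blends it into your endmember.

First, use the spare granules to run unlabelled, +25, +55 and +110‰ waters in triplicate, spreading each batch across all four. The middle levels distinguish a trend from scatter. Measure exchange in cell-free medium too.

Next, write isotope mass balances in which exchange changes nitrite δ¹⁸O at the rate k(δwater + εeq − δnitrite). Fix εeq near 12‰, and make k the abiotic rate plus a fitted biological rate. Your endmember is approximately ⅔δnitrite + ⅓δwater − E, where E = ⅔εoxidation + ⅓εwater combines the effects of nitrite oxidation and water oxygen incorporation, with positive meaning normal.

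The decisive step is to fit every bottle alone and plot every parameter against water δ¹⁸O. Include E, which can drift even when tightly constrained. Pool only if nothing trends.

If something does, refit with k fixed at a series of common values. Report any surviving drift as model uncertainty, since missing exchange is a likely but unconfirmed explanation. Allow the isotope effects either sign, and compare posteriors with priors, because εwater in particular may just return your assumption.

Finally, calculate the percentage using estimates from near-natural water, then repeat it across the full range of E. Unlabelled estimates are a reasonable choice, but they have not been shown to be unbiased. Use the heavily labelled bottles mainly to constrain exchange, and reassess k at the reactor's biomass density. If your two nitrate sources differ by only a few per mil, the drift may rule out a useful percentage.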